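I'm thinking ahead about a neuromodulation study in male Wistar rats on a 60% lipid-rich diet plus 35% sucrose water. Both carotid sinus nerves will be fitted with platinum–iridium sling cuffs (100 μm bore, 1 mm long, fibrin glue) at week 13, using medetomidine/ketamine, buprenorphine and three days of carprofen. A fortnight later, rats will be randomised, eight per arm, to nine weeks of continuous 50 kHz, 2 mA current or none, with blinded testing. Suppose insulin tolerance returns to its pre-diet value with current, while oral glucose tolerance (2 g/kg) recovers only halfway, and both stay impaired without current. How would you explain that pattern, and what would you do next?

Injected insulin bypasses the gut and pancreas, so the resulting glucose fall mainly reflects tissue uptake and suppressed liver output. Oral glucose must leave the stomach, be absorbed, trigger incretin and insulin release, and pass the liver before reaching tail blood. Some stays as liver glycogen, some enters muscle or becomes lactate, and little reaches urine unless the renal threshold is exceeded. Restoring insulin responsiveness repairs only part of this route.

Cuffing such a small nerve could injure it and mimic denervation, while surgical stress could disturb glucose. However, both arms have cuffs, surgery is eleven weeks past, and rats without current stay impaired. Injury sufficient to explain the recovery would have improved them too.

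The likeliest explanation is that current restores insulin action, plausibly by reducing carotid body drive to sympathetic outflow, while the continuing diet leaves insulin secretion or hepatic glucose handling impaired. Next, measure insulin and C-peptide during the oral test, especially in the first 30 minutes. A weak early rise points to beta cells or incretins, separable with matched intravenous glucose, whereas a strong rise calls for a low-dose tracer clamp to find residual hepatic resistance. Then stop the current and follow both tolerances and hypoxic ventilation for several weeks to test reversibility.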